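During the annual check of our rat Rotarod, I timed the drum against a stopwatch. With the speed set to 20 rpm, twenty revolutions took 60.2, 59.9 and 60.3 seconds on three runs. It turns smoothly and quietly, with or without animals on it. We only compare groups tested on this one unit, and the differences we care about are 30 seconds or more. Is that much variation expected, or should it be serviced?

That much variation is expected, and the unit doesn't need servicing. Twenty revolutions at 20 rpm should take 60 seconds, and your runs average 60.1, which is 19.96 rpm, or about 0.2% slow. The 0.4-second spread is about what starting and stopping a stopwatch by hand produces, so the drum may well be steadier than you can measure this way.

Even if that small offset is real, it is far too small to matter against differences of 30 seconds, and it applies equally to all your groups because they share the unit. Smooth, quiet running with animals on board also gives you no reason to suspect the drive or bearings.

Record the three times, the set speed and the date as a pass, and carry on testing. If your procedure has no acceptance limit, use the manufacturer's tolerance, or adopt a reasonable in-house one such as 2%, which is 58.8 to 61.2 seconds for this check. Repeating the same measurement each year will then show any drift.

Servicing would become worthwhile if the times repeatedly fell outside that limit, or if the drum began to jerk, grind or slow under load.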